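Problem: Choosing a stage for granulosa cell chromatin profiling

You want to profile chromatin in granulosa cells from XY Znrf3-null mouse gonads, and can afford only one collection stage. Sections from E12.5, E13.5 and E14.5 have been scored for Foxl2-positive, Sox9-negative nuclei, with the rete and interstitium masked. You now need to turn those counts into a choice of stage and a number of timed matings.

Recheck cell identity before booking matings, because those counts probably overstate your yield. In this mutant, Pax8-expressing supporting-like cells expand and acquire Foxl2, while granulosa cells stay relatively scarce. Your masks cannot correct this, since Pax8 expression reaches the ovarian poles.

1. Stain each stage for Foxl2, Sox9, Pax8 and Nr5a1.
2. Confirm Pax8 staining in mesonephric tubules, but take the cutoff from negative-control background. The most Foxl2-rich supporting-like cells express the least Pax8.
3. Score the two poles, centre and mesonephric border separately, accepting Foxl2-positive cells as candidates only if they lack both Sox9 and Pax8.
4. Compare 100 × candidates / gonadal somatic cells with the percentage for all Foxl2-positive, Sox9-negative cells.

Even the smaller figure is no guaranteed minimum. The panel is unvalidated, no known marker cleanly divides these populations, and precursors can pass as candidates. Before committing, run single-cell RNA sequencing on individual gonads at your preferred stage, clustered with stage- and strain-matched XX and XY controls. Base the breeding on the granulosa cluster's share.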